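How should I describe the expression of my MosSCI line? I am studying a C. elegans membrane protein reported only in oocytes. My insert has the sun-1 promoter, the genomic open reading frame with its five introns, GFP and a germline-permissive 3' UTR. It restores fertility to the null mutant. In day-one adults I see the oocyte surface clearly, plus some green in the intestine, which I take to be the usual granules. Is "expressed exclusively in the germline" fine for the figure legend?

Not yet, because the intestinal signal could be partly GFP. Reasoning from the promoter and UTR leaves out your five introns, which may contain enhancers. In particular, sites for GATA factors might switch on a single-copy germline construct in the intestine. Their causal role is unproven, and the frequency and strength of such expression are not established, so check your own line.

1. Write down every piece of native sequence in the insert, however tissue-specific the gene is thought to be.

2. Search both intron strands for sites of tissue-defining factors, especially GATA factors. Expect about 2Lp chance matches, where L is total intron length and p is the match probability per position given the base composition. Hits only tell you where to look.

3. Predict oocytes plus any candidate tissues, which here means taking the intestine seriously.

4. Do the comparison that decides your legend. Image whole transgenic and untagged day-one adults identically, including an exposure long enough for dim tissues. Subtract the untagged mean intestinal intensity from that of your line, and judge the difference against variation among the untagged animals. An excess specific to the GFP channel that recurs in independent insertions is probably real.

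5. If its origin matters, look for transgene RNA in gut cells, for example by smFISH, since protein could be imported. Then compare a version with mutated sites or synthetic introns at the same locus. If the signal persists, investigate the promoter, UTRs and insertion site.

6. If you need expression in the germline alone, consider cDNA with synthetic introns, and verify that line too.

Restored fertility does not show confinement to oocytes. To assign a site of action, remove any extra expression and confirm rescue again. Also, gut GFP would not show that the native gene is expressed there. For that, you must examine the endogenous product.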